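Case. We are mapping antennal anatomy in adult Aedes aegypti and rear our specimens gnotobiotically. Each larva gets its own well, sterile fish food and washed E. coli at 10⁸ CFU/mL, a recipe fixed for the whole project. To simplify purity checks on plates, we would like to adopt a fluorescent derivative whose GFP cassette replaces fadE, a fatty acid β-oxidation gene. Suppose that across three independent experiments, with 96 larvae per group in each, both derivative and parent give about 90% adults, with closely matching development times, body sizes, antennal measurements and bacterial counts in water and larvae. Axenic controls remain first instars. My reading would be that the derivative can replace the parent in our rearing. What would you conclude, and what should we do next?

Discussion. Your derivative differs from its parent both by losing fadE and by making GFP, so I would ask what each change could do in these wells.

Losing fadE impairs growth on fatty acids, and fish food contains plenty of lipid. The bacteria might therefore persist less well, or leave the larvae a different diet. But counts match in both water and larvae, as do development time, adult yield and body size. A large inoculum could be concealing a defect that would emerge at lower doses or on other food. That would matter if you were claiming that bacterial fatty acid oxidation is irrelevant to mosquitoes. Your recipe is fixed, however, and you have tested the very condition you will use.

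Could the comparison be insensitive because the food supports development by itself? The axenic larvae remain first instars, so the bacteria are needed, and the derivative evidently supplies what they lack. Subtle differences in adult lipid stores remain possible, but your subject is antennal anatomy, and those measurements agree across three independent experiments with 288 larvae per strain overall.

Making GFP costs the cells some resources, and an insertion can disturb neighboring genes, but both effects were already present in your comparison. The fluorescence could conceivably intrude on imaging. Yet the protein is made inside bacteria living mainly in the water and gut, while the adult antenna develops beneath the cuticle, so I see no convincing route to misleading signal within it.

That leaves the purity check itself. A cassette replacing a chromosomal gene is not shed as a plasmid can be. An occasional colony that lost fluorescence would raise a false alarm, while ordinary contaminants would be easier to notice than they are now. Organisms that cannot grow on your plates are equally invisible with either strain.

I agree with your reading and am confident in it for this recipe and purpose. Adopt the fluorescent derivative and carry on with the antennal mapping, with no further validation experiment.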